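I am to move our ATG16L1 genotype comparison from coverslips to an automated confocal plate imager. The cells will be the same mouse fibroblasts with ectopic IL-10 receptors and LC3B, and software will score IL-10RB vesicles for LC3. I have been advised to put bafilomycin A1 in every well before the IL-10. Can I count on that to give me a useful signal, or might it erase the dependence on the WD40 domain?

Yes, I can count on it in these cells. Bafilomycin pretreatment turns the scant overlap seen with IL-10 alone into substantial overlap with full-length ATG16L1, and cells without the WD40 domain stay lower. Changing the microscope leaves that biology intact. The best dose and timing are still open, so each plate gets full-length and deletion wells, which must separate before I rank variants. I will dispense the drug across all genotypes, add IL-10 on top, and label the exported measurement "overlap under bafilomycin".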